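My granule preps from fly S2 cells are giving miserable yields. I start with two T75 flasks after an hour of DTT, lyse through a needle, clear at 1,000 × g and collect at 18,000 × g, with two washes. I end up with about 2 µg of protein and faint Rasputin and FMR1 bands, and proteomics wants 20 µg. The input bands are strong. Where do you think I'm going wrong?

My best bet is that there are few granules to collect, because DTT is a less dependable inducer in S2 cells than arsenite. Strong input bands only show that the proteins are present.

1. Check induction by staining for FMR1 or Rasputin, comparing DTT with 0.5 mM arsenite for one to two hours. Switch if arsenite is clearly better.
2. Granules may be leaving in the clearing pellet, since small S2 cells can survive a needle. Include 0.5% NP-40, check lysis under the microscope, and re-extract that pellet.
3. The washes may be dissolving or removing the pellet. Harvest with the stressor present, work quickly with RNase inhibitor, spin for 20 minutes in low-binding tubes, and wash once.

To separate these, blot equal cell equivalents of the clearing pellet, 18,000 × g supernatant, washes and final pellet. Signal in the clearing pellet suggests poor lysis or trapping, and signal in the washes shows handling losses. Mostly soluble protein means poor induction or, if the cells had foci, dissolution on lysis.

Even a good prep from two flasks may fall short, so ask whether proteomics can use SP3 or S-Trap, for which 2 µg is often enough. Otherwise, fix the enrichment first, then scale five- to tenfold in suspension, with an unstressed control.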